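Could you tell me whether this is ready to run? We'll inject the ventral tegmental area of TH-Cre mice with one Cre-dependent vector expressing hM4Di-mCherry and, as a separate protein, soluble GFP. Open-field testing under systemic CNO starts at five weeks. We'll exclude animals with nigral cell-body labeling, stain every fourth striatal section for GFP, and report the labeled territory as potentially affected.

Spread into the substantia nigra would be most people's concern, and your exclusion rule covers it.

You are inferring a cell's reach from a marker, which can mislead when the marker is tethered to a protein that accumulates in only some branches. Staining for hM4Di-mCherry can understate striatal projections, probably for that reason, although systemic CNO can still inhibit them at their cell bodies.

That problem requires the mapped label to be attached to the receptor. Your GFP is made in the same neurons but spreads through them independently, so an axon doesn't need detectable receptor to appear on your map. "Potentially affected" is also just what such anatomy supports. Go ahead and stain for GFP as planned.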